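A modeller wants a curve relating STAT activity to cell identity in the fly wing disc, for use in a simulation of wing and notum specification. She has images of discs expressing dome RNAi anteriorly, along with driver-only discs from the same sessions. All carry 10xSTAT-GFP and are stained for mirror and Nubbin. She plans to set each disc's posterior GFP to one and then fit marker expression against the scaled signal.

That fit would assign fate changes caused by excess signalling to a normal dose of STAT. The error follows from how the fluorescence arises.

Let A and P be background-subtracted anterior and posterior intensities in controls. Receptor depletion gives an anterior intensity of aA, with a < 1. It also lifts the pathway's restriction on expression of its ligand, Unpaired. The surplus reaches posterior cells with intact receptors, giving pP, with p > 1. This can suffice to reduce mirror and induce wing tissue.

Scaling by the posterior yields:

Posterior = pP/pP = 1.

Anterior = (a/p)(A/P).

The gain has vanished, and residual anterior activity is understated by a factor of p. No established value of p exists, so she must measure it using the separate discs:

a = knockdown anterior/control anterior.

p = knockdown posterior/control posterior.

She should fit fate against these control-referenced values, matching subregions and stages. To model purely local loss, she should collect data with truncated, dominant-negative Dome. It traps ligand, so p should stay near one, although inhibition may be weaker.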